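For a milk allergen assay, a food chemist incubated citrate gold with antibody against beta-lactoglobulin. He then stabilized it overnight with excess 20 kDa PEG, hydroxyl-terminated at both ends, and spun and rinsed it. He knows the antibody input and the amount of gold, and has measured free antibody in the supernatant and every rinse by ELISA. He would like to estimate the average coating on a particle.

Antibody is conserved, so, neglecting tube losses, bound equals added minus recovered. Had the stabilizer been excess PEG-thiol, overnight competition for gold could have left no detectable adsorbed antibody, calling for a sulfur-ended PEG linker to keep roughly half. That outcome varies among laboratories and needs checking by assaying washed particles.

His PEG ends in hydroxyl groups, however, and brings no competing sulfur. He can keep his passive coating and calculate as usual: antibodies per particle = (moles added − moles in supernatant and rinses) / moles of particles.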